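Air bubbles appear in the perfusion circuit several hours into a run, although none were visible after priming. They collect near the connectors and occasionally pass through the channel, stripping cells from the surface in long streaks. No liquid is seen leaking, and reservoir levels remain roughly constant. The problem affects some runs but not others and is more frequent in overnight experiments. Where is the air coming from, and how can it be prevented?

The air is most likely coming out of solution in the medium. Cold liquid holds more gas than warm liquid, so medium that looks clear at priming can release bubbles for hours at 37 °C. They grow on the edges inside connectors until they break loose. Differences in starting temperature would explain why only some runs suffer.

Equilibrate the medium overnight in the incubator in a vented vessel, and warm the slides, tubing and connectors too, since plastics also release gas. Circulate for 30 to 60 minutes before adding the slide, tap out trapped air, and join connections liquid to liquid. Keep as much of the circuit as possible inside the incubator.

The next candidate is a loose fitting or worn tubing on the suction side of the pump. Pressure there is below atmospheric, so air can enter without liquid escaping. Replace cracked connectors and stretched tubing ends, secure the barbs, and keep the intake line short and wide. Check that the reservoir vent filter is dry and open, and that the intake is well submerged and away from the return, where it could pick up foam.

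To tell these apart, run a cell-free loop overnight with fully equilibrated medium. If the bubbles disappear over a few such runs, outgassing was the likely cause. A string of bubbles starting at one fitting, especially when you speed up the pump, indicates a leak. You can confirm it by closing off the empty tubing, submerging it and gently pressurizing it with an air-filled syringe.

Whatever the source, fit a bubble trap immediately upstream of the channel, with as few joints as possible after it. If bubbles persist, raise the reservoir 20 to 30 cm above the slide and pump, since slight positive pressure discourages both outgassing and air entry. Exclude streaked channels from analysis where possible, because the surviving cells are responding to a wound as well as to flow.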